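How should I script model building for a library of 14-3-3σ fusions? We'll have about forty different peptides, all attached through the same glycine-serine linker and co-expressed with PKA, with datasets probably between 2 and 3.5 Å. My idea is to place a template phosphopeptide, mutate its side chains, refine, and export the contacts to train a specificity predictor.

Put residue assignment ahead of contact export. Your template could mislabel a linker bound backwards in a neighboring groove, a possibility supported by one low-resolution structure.

Have the script trace peptide-free maps from the conserved C-terminal tryptophan, numbered zero, for each groove, including symmetry mates. Reject position n when its alpha carbon would lie more than 3.8 × n Å from the tryptophan's, but never choose by proximity alone. For weak density, refine motif and linker-serine candidates identically in both directions and compare omit maps. Train only on motifs that trace forwards.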